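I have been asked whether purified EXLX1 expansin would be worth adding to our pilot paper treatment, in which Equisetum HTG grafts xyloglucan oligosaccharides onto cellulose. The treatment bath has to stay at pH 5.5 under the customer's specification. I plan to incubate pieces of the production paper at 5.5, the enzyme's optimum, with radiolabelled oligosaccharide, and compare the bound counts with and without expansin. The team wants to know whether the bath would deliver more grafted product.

Is one pH enough for this job? It wouldn't be if I were asking whether EXLX1 can help HTG at all. The stimulation is insignificant at 5.5, although it is moderate at 6–6.8 and strongest at 4.5, so anyone free to choose their conditions would miss something useful by staying at the optimum.

Our bath, however, has to run at 5.5. A gain at 4.5 would be of no use to this customer, and a lack of gain at 5.5 would be a true answer to the team's question. My plan stands.

I'll prepare three pieces with 0.013 mg/mL EXLX1 and three with its storage buffer, along with inactivated-HTG blanks. I'll confirm the pH in a mock mixture and stop the reactions while product is still forming linearly. After washing, counting and subtracting the blanks, I'll give the team the difference and the ratio.

I expect little benefit. I'll run the comparison at 5.5 alone and recommend leaving the expansin out unless it adds enough product there to pay for itself.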